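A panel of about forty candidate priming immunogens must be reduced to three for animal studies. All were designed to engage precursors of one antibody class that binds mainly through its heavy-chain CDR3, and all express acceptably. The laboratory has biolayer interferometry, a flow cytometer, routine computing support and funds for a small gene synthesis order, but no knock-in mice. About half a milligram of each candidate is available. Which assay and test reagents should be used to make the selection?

Use biolayer interferometry against a panel of diverse precursors, ranking breadth before affinity, since one inferred germline can retain mature HCDR3 features.

1. Search public naive repertoires for HCDR3s matching the class's length and motif. Synthesize 10 to 15 with varied junctions in the germline backbone and express them as IgG.
2. Include inferred germline, mature and irrelevant antibodies as controls.
3. Capture the IgGs and screen candidates at about 5 micromolar, reusing wells to conserve protein.
4. Titrate the best eight, comparing like valencies, and confirm specificity with epitope knockouts or mature Fab competition.

Choose the three broadest binders, breaking ties on affinity and stability. If signals are too weak, multimerize the candidates. Sorting and sequencing naive human B cells is the best follow-up for finalists, if funds allow.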